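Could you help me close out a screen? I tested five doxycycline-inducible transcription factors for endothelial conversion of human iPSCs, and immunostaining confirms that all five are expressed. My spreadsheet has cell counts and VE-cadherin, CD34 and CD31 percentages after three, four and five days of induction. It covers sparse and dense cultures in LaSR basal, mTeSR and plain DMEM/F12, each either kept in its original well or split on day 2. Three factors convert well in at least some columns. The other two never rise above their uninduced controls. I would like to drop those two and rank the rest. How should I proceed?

Go ahead and drop them. A low score is misleading when a factor has been tried in only one base medium or only in undisturbed wells, since either can hide most of its activity. Your spreadsheet already covers three media with and without a day 2 split. Both factors are expressed and stay at background across densities and induction lengths, so you have reasonable grounds to set them aside.

Finish the analysis in the usual way.

1. Gate on live single cells, and set positive thresholds using the uninduced controls that match each condition.

2. Tabulate VE-cadherin, CD34 and CD31 separately, with the spread between replicates. A factor can turn on one marker strongly while barely affecting another, which a combined gate would conceal.

3. Calculate yield per starting cell as (positive fraction × cells harvested) ÷ (fraction of the day 2 suspension replated × starting cells). For wells that were never split, the replated fraction is 1.

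4. Rank the three active factors by their best reproducible performance, and write the medium, handling and induction length beside each score. Look at percentage and yield together, because a culture can become purer simply by losing cells. Treat differences within the replicate spread as ties.

5. Repeat the leading conditions in a second pluripotent line, again with uninduced controls. The order in one line may not carry over to another.

6. Test the resulting cells for acetylated LDL uptake, tube formation and ICAM1 induction by TNF-α, so that your final choice rests on function as well as staining.

Record the other two factors as expressed but inactive for endothelial conversion under the conditions tested. They need no further rescue experiments, and your next plates can go to confirming the three that worked.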